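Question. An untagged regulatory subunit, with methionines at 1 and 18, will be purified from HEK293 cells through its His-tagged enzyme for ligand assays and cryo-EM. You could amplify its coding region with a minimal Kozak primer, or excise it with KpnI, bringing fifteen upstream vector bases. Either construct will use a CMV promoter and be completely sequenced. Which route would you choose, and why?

Model answer. Polymerase errors are no reason to avoid amplification, since sequencing will reveal them.

The routes differ in what precedes the gene. Borrowed sequence in that position can sometimes cause a protein to be made mostly without its beginning, probably through initiation downstream. The evidence is slight, but the error is easily missed because a clipped subunit may still assemble.

With excision, the enzyme could therefore collect a regulator starting at residue 18. If the missing segment mediates inhibition, the assay would suggest no regulation, and an otherwise good map would suggest a mobile terminus.

I would amplify, because cloning remnants should be removed by default. The primer should preserve the second residue. I would also construct a deliberate methionine-18 truncation and run both purified complexes on a high-resolution gel, looking for one band about 1.9 kDa above that control. Before trusting a negative assay or missing density, I would compare their ligand responses with the enzyme alone.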